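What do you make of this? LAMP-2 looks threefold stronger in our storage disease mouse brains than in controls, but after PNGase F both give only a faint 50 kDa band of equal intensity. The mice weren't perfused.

I suspect the 50 kDa band is IgG heavy chain from residual blood, which anti-mouse and many anti-rat secondaries detect. Deglycosylated LAMP-2 runs nearby, but your antibody may no longer recognize it, so the equal bands don't yet contradict the threefold increase. Check whether your clone is the rat monoclonal GL2A7, which can lose its signal after PNGase F. That varies between labs, so confirm it with step 2.

1. Run digested and mock samples with secondary alone. If the band persists, switch to a light-chain-specific secondary or, for a rat primary, a mouse-adsorbed one. Check your existing blot too, since IgG should also appear in undigested lanes, slightly higher.
2. Blot with an antibody against the LAMP-2 cytoplasmic tail, noting which isoform it detects. A threefold stronger core at 40 to 50 kDa supports more protein. Equal cores suggest that altered glycans boosted your original antibody's binding, or that another isoform increased.
3. If the tail signal also fades on digestion, add protease inhibitors and denature at 70 °C to limit degradation and aggregation.

A real increase is plausible because lysosomes expand in many storage diseases, and raised LAMP-1 or LIMP-2 would support it. Perfuse the next cohort with PBS to remove most of the IgG.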